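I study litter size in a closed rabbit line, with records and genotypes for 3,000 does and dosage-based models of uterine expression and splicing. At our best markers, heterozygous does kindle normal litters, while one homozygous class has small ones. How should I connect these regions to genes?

Give recessive statistics to S-PrediXcan and coloc, because unaffected heterozygotes weaken additive tests. Your dosage models can still tag the responsible haplotype. In a mixed model, test each homozygous class against the remaining does, keep the smaller P per variant, and orient effects to the alternate allele by negating reference-homozygote estimates. Submit the results unthresholded wherever they outperform additive ones, covering both splicing and expression. This is a lightly tested approximation that overstates significance, so check inflation away from peaks and insist on PP.H4 above 0.8 for every significant gene.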